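When does one colony not mean one cell? Candida yeast missing the enzyme Cht3 fail to cut themselves apart in rich broth, and each attached group founds a single colony. Any count that cannot see inside a group finds too few individuals and gives each too much material.

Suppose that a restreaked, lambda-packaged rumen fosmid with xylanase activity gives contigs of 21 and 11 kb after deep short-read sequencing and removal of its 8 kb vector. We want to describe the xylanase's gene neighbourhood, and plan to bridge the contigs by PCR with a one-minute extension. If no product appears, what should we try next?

Bridging assumes that one clone means one fragment, yet joined fragments would pass as one too.

| Yeast | Fosmid |
|---|---|
| Cell | Insert |
| Attached group | Circle with two inserts |
| Colony count | Assembly that hides backbone number |
| Too many cells' contents per "cell" | Unrelated genes in one "neighbourhood" |

The contigs may be separate inserts, divided on each side by a full vector copy too long for this PCR. Assembly collapses those copies and trimming conceals them. The normal 32 kb total allows it, as 48 kb still packages.

The yeast separate on nutrient-poor agar, but regrowing won't undo a ligation. Instead of redesigning primers, obtain long reads spanning each backbone into unique flanks, and assemble with vector retained. Confirm with an enzyme cutting once per backbone and nowhere else: two fragments indicate a double construct. Until then, report the contigs' linkage and common origin as unknown.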